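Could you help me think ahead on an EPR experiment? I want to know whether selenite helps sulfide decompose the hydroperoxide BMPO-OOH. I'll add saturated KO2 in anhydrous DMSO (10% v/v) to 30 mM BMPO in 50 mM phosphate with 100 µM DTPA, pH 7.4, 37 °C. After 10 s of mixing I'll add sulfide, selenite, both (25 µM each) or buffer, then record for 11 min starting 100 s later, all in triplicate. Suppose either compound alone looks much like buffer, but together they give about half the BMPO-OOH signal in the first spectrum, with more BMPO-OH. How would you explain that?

The likeliest explanation is that sulfide reduces selenite to reactive species, such as hydrogen selenide or mixed sulfur–selenium compounds, which then reduce BMPO-OOH to BMPO-OH. That accounts for the need for both reagents and for one adduct rising as the other falls.

Could the mixture instead be scavenging leftover superoxide? At pH 7.4, spontaneous dismutation runs at roughly 2 × 10⁵ M⁻¹ s⁻¹, leaving under about 1 µM after 10 s. Trapping is essentially finished before your additions, so scavenging could not halve the signal. Selenite would therefore be helping sulfide decompose the preformed adduct, substantially within the first 100 s, although these spectra would not identify the active reductant.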